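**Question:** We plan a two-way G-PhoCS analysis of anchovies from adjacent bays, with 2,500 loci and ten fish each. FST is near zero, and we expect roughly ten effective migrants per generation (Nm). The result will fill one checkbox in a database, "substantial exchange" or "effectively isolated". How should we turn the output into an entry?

**Best answer:** A fitted number can look firmer than it is when its uncertainty comes from just one way of running the analysis. In brain imaging, a region's best-matching network layer can survive resampling yet change under another metric.

Above about Nm = 1, G-PhoCS can likewise give different amounts and directions on rerunning, probably because the populations are so thoroughly mixed. That may well happen to you. To do harm, though, it needs a conclusion that depends on the exact rate or on who supplies whom. Your checkbox uses neither: twelve migrants northward and six southward earn the same tick.

Convert to Nm as usual. If it is high, in keeping with your FST, enter "substantial exchange".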